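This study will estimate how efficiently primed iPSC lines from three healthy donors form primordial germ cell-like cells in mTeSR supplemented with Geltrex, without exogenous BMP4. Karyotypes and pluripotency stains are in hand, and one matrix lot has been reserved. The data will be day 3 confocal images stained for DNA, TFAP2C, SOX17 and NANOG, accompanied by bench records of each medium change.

The primary analysis will use cultures overlaid with 4% Geltrex about 2 hours after seeding. Records must confirm 10 µM Y-27632 in that overlay, its withdrawal at 24 hours from seeding, and daily overlay renewal. Postponing matrix until inhibitor withdrawal yields epiblast-like or amniotic cysts without germ cell-like cells, which would make a capable line appear incapable.

Yield will equal triple-positive nuclei divided by all nuclei. Because evidence on the best timing is coarse, each line will also receive 12-hour and 24-hour overlays in separate wells, reported without pooling.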